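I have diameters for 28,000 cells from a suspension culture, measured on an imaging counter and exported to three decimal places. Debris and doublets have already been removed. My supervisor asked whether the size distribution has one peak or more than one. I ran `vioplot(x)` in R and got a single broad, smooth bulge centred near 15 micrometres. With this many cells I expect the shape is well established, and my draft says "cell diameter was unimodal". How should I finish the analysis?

Your draft could be reporting one peak where there are two. Default `vioplot` can draw two equal groups about 2.5 within-group standard deviations (SD) apart as one bulge, even with tens of thousands of cells. The likely reason is oversmoothing. With spread σ and Gaussian bandwidth h, two peaks survive only if their separation exceeds 2√(σ² + h²), and a textbook formula will not tell you what smoothing your package actually applied.

1. Most importantly, run `diptest::dip.test(x)` on the exported values, without further rounding. A small p-value is evidence against unimodality, whatever the violin shows.

2. Redraw the diameters with `DataVisualizations::MDplot`, which needs no tuning. Compare it with `geom_violin` or a finely binned histogram, looking for a valley in the same place.

3. Overlay a Gaussian with mean `median(x)` and SD `IQR(x)/1.349`. Shoulders or a flattened top hint at a mixture but do not prove one.

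4. Check each feature against the quantiles, the observed range and D'Agostino's skewness test. Default `vioplot` can understate skew, and `MDplot` can exaggerate small ripples.

5. Find out what you could have detected. Simulate 28,000 values from one Gaussian, and from two groups separated by 2 to 3 SD. Apply the same plots, and repeat the test about 100 times per setting. The rough threshold above rests on ideal equal groups, particular software versions and judgements by eye, so this check matters. Expect unequal groups to need wider separation.

Report the test result and name the plotting function. If nothing turns up, write "no evidence of multimodality" and give the separation your simulations could detect. Even then, avoid claiming a single cell population, because equal Gaussian groups less than 2 SD apart really do form one peak.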